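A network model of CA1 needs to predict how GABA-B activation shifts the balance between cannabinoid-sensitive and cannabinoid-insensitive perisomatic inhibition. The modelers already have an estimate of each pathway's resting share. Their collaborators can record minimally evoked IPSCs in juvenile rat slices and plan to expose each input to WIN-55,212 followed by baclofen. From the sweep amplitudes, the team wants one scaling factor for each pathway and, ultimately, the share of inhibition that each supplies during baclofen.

The mean IPSC, with failures included, is A = Npq, where N is the number of release sites, p the release probability and q the quantal size. The model needs b, the fraction of A remaining in baclofen.

Suppose that lingering WIN leaves a fraction r of transmission. Even if the drugs act independently, the amplitude in baclofen is Arb. Dividing by the original baseline gives rb, which exaggerates inhibition in the sensitive pathway alone. Dividing by the depressed baseline works only if independence holds, which is doubtful when both receptors regulate presynaptic calcium channels. An antagonist would leave CB1 occupied. We therefore want r to return to 1 by washing alone.

Ten minutes or more of lipophilic WIN makes that difficult. Yet WIN contributes only a class label to the calculation, so its effect need only exceed baseline noise. A short, submaximal exposure is enough, and the procedure follows.

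1. Perfuse submerged 300 µm slices at 10-12 ml/min and about 32 °C, blocking ionotropic glutamate receptors. Stimulate just above threshold every 10 seconds for a 5-minute baseline.
2. Deliver 1 µM WIN for only 2 minutes. Assign the label by comparing the averaged dip with baseline averages of the same duration. Expect sensitive inputs to retain very roughly 60%.
3. Wash without antagonist for about 5 minutes. Proceed when r is stably 1 within baseline variation. Otherwise, wait or exclude the input.
4. Deliver 10 µM baclofen for 5 minutes. Calculate b as the mean over minutes 3-5 divided by the recovered mean.
5. Substitute 5 µM CGP55845 and check for recovery to guard against rundown.
6. Challenge insensitive inputs with 10 µM arecaidine but-2-ynyl ester tosylate, an M2 agonist that roughly halves putative parvalbumin inputs.
7. Average b within the sensitive and insensitive classes to obtain bS and bI. A resting sensitive share f becomes f × bS / [f × bS + (1 − f) × bI].

Support for the washout is limited, and r = 1 does not prove that every receptor is free of drug. Check bS against recordings given baclofen first, and never use the brief dip as the model's maximal CB1 effect.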